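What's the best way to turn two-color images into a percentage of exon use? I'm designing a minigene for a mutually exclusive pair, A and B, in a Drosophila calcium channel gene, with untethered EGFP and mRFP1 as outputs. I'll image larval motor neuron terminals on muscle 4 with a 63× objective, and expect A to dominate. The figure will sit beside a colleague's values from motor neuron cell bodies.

Best answer: You'd be taking a number from the edge of a cell and treating it as a property of the whole. That requires the two products to keep their proportions from place to place, which being made from one starting material doesn't ensure.

Your edge is the terminal, and observation suggests which way you would err. Reporters for mutually exclusive exons exaggerate the majority choice there, relative to the cell body. Nobody knows why, and only one gene supports the pattern. Expect your percentage of A to exceed your colleague's even if the neurons splice alike. There is no established factor for converting between them.

So give each compartment its own figure, however freely the fluorophores move, and compare only your cell body values with your colleague's.

Build two constructs, one with B red and one with B green, and image cell bodies and terminals in both without changing settings. Call red/green in the first R1, and green/red in the second R2. For each compartment, r = sqrt(R1 × R2) is the molar B:A ratio, and 100/(1 + r) is the percentage of A. Label this as reporter output, since native RNA proportions may differ. Finally, inspect the constructs individually. Terminals that are greener in one and redder in the other indicate a shift that follows the exon, whereas terminals that are greener in both point to the fluorophores.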